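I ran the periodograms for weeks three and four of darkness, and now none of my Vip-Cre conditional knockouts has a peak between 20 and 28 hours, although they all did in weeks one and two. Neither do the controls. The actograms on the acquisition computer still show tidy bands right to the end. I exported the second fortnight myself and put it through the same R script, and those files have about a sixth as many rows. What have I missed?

You almost certainly exported the second fortnight in bins six times wider, such as 6 minutes instead of 1, while the script still assumes the original interval. A 24-hour rhythm then appears to be a 4-hour one, outside your search window. That explains the row count and why the controls failed despite tidy actograms.

Compare consecutive timestamps in an old and a new file. Fourteen days should give 20,160 rows at 1 minute or 3,360 at 6 minutes. If you went from 10-minute to hourly bins, you'll have 2,016 and 336. Extending the search down to 2 hours should also reveal a peak near 4.

Re-export with the original settings and rerun. If you can't, sum the first fortnight into the wider bins and change the script's interval for both, since periodogram power and significance thresholds depend on binning. Should the spacing turn out to match, check the first and last timestamps, as you may have exported only two or three days, too few for a reliable peak.

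It's worth having the script read the interval from the timestamps and stop if the duration is wrong. Once the controls are back near their earlier periods, you can trust the knockout comparison. Nothing so far suggests that they've lost their rhythms.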